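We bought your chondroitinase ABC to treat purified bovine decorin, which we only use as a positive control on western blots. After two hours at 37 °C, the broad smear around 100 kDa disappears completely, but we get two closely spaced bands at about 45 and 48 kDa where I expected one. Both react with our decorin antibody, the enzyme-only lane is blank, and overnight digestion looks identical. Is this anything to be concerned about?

No, there's nothing to be concerned about. A doublet at about 45 and 48 kDa is the expected result for decorin after chondroitinase ABC treatment, and your preparation is fine to use as a positive control.

Besides its single chondroitin or dermatan sulfate chain, decorin carries N-linked oligosaccharides, which chondroitinase leaves in place. The core protein typically has either two or three of these, and the two forms run a few kilodaltons apart. You only see them separately once the much larger, variable chain responsible for the smear has been removed.

Your checks support this. Loss of the smear and an identical overnight result show that digestion is complete by two hours. The stable pattern also argues against protease activity, and the blank enzyme-only lane rules out the antibody recognising something in the enzyme preparation.

Keep the two-hour digestion, and consider making one larger batch to freeze as single-use aliquots in sample buffer. If you quantify the signal, measure both bands together. Decorin from other tissues or species may show a different balance between them or run slightly differently. Should you ever need a single band for a figure, denature the digested material and treat it with PNGase F, which should collapse the doublet to roughly 36 to 40 kDa.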